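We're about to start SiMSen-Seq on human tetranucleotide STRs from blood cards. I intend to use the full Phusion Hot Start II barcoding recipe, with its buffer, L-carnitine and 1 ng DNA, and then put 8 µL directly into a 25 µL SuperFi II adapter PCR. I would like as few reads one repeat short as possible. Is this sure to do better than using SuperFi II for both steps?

You can expect it to do better. Under those conditions, the Phusion barcoding package gives about half the n−1 stutter of the SuperFi II system, even though both enzymes proofread and carry a DNA-binding domain. Plan on roughly 5% before UMI consensus and 1–2% afterward. These are averages across loci, and your exact advantage may differ, since SuperFi II's consensus stutter can vary between laboratories, possibly because of lots.

Use your first run to establish your own figures:

1. Take one extract with a known single-source genotype, and barcode 1 ng with each enzyme in its own buffer.
2. Give both reactions the same adapter master mix.
3. Calculate stutter for each locus from raw reads and again from consensus reads.
4. Check what proportion of reads is assigned to STRs, so that you know the libraries are productive too.
5. Save some extract for testing new lots.

The benefit belongs to the recipe as a whole, so avoid changing the buffer or dropping ingredients during setup. Go ahead with the Phusion package as planned.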